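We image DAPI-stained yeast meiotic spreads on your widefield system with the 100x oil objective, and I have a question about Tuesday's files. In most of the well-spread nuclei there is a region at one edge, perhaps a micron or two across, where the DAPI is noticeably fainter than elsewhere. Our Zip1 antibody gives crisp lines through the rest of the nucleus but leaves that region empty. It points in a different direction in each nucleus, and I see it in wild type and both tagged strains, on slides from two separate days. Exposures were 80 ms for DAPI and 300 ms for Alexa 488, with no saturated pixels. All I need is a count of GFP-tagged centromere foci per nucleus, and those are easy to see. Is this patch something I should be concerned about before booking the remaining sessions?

No, that patch is almost certainly the nucleolus, and it is a normal feature of a good yeast spread. It contains the rDNA array on chromosome XII, stains weakly with DAPI, and usually sits at one edge. The rDNA does not form normal synaptonemal complex, so Zip1 lines are missing there. Its changing orientation also argues against an optical problem, which would stay fixed relative to the camera.

It won't affect your centromere counts, so go ahead and book the remaining sessions with the same settings. Just draw your nuclear outlines generously, since an automatic DAPI threshold can trim off faint regions. If foci vary in focus, a short stack at 0.2 to 0.3 micron steps will catch them all. Should you ever want confirmation for a figure, an antibody against Nop1 will light up the patch.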